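It is tempting to blame the polymer when a lipid-polymer membrane leaks current and a pure lipid membrane seals. Yet the supporting hole's pretreatment may be responsible. A silicone oil mixture suits the lipid but can leave the blend leaky, possibly by disturbing its seal.

Likewise, stony Cordia seeds germinate best in dishes with gibberellin hormone alone, while in watered soil they do better with acid and rooting hormone as well. Possibly watering removes gibberellin before it enters unetched seeds.

Both tests favour whatever suits their setting.

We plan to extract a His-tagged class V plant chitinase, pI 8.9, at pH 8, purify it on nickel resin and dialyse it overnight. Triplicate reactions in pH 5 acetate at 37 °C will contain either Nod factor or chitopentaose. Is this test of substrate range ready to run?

The cases share a pattern, though no known mechanism.

| Setting | Looks good | Underrated |
|---|---|---|
| Silicone mixture | Lipid | Blend |
| Dish | Gibberellin | Combination |
| Routine preparation, pH 5 | Chitopentaose | Possibly Nod factor |

The enzyme could thus be wrongly labelled specific for chitin. One such chitinase cleaves Nod factors under revised conditions, although which revision matters is unknown. Before accepting a negative, make them all:

- Extract cold and elute at pH 7.5.
- At once, add one volume of glycerol and adjust to pH 7.0.
- Skip dialysis, and dilute the imidazole by adding a little fresh enzyme to a pH 7.0 phosphate assay.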